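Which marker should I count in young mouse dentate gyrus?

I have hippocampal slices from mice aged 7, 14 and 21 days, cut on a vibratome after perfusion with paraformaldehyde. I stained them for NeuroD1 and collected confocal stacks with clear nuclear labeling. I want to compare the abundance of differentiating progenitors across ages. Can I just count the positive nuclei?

Yes, go ahead and count them. NeuroD1 misleads when its bulk mRNA is used to follow neurogenesis in cultured slices, where it can hold steady although granule cell production falls by about nine tenths. Your tissue was fixed in the animal and you are scoring individual cells, so its established use as an in vivo marker applies.

Sample matched levels of the dentate gyrus, set one rule for calling a nucleus positive, and count from coded images. Divide by the dentate area or volume sampled, then compare ages with each mouse as one replicate.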